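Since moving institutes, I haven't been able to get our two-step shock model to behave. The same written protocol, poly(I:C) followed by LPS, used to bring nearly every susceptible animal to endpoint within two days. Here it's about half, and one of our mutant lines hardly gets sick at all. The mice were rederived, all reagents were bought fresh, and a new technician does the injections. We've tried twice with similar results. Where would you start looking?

I'd start with the LPS, since potency varies considerably between lots.

1. Match the old LPS serotype and purification grade, and the poly(I:C) size class and annealing. Compare old and new stocks if possible, then pilot three LPS doses in twofold steps.
2. Rederivation changes microbiota, and cleaner mice can respond less. Check room temperature, diet and age too, and recalibrate locally using cohoused littermates.
3. Watch the injections, confirm the priming interval, and split a cohort between the technician and an experienced injector.
4. Regenotype the resistant line and check its background, especially for the inactive Casp11 allele carried by 129 strains. If it lacks TLR4 signaling, weaker LPS could explain its resistance, since death at moderate doses can require TLR4 despite priming. In that case, include it in the pilot, centered near 25 mg/kg, though the threshold may vary by colony.

Splenic caspase-11 after poly(I:C) alone is a quick discriminator. Poor induction points to priming, while normal induction shifts suspicion toward the LPS challenge.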